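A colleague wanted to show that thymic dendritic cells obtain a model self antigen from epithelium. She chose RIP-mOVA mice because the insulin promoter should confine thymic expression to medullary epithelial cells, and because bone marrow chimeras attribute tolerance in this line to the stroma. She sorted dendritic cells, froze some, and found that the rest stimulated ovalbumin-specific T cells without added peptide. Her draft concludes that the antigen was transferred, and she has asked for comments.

The conclusion requires that the dendritic cells do not express Ova, and the draft never tests this. A promoter cannot guarantee it: RIP-OVAhi gives qPCR signal only in mature medullary epithelium, whereas RIP-mOVA gives it in several presenting populations, dendritic cells included. Chimeras identify a compartment sufficient for tolerance without showing where RNA is present.

She should survey all relevant populations against nontransgenic counterparts. Both Ova and an epithelial marker should be expressed as 2^(−ΔΔCt), normalized to a reference gene and calibrated to mature medullary epithelium. Ova far above the marker argues against carryover.

The most important addition is to identify the strand in any positive population, because routine cDNA may include antisense RNA. She should prime one reverse transcription with the reverse primer for sense copies (S), and another with the forward primer for antisense copies (A). After quantifying against standards and subtracting a no-primer reaction, she should report S and S/(S+A), then confirm the location of sense RNA in situ.

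True dendritic cell expression is still possible. Her claim stands only if the presenting cells lack sense transcript.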